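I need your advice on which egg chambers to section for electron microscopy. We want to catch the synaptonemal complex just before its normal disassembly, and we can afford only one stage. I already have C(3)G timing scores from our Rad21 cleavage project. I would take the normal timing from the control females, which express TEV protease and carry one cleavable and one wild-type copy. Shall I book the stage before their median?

Hold the booking, because those females may disassemble early. Cutting Rad21 that is already built into chromosomes can produce about half the full defect despite a wild-type copy, so you could section a stage or two too soon. Treat them as a partial-loss group.

Score about 30 ovarioles from sisters with the same Rad21 genotype but no protease, confirm that they match wild type, and section the stage before their median. Labs have had mixed results with this effect, so compare the two sets of sisters to see whether yours shift.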